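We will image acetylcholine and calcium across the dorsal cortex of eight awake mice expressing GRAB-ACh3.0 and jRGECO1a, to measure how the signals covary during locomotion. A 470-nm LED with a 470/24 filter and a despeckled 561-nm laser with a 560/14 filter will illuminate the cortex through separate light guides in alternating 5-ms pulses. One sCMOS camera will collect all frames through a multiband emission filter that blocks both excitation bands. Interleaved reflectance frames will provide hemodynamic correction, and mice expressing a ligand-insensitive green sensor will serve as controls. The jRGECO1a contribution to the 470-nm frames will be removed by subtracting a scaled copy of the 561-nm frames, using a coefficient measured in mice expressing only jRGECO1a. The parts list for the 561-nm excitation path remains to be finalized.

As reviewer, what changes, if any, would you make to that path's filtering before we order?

The main filtering concern in this path is stray light at wavelengths that the multiband emission filter transmits. Because one camera accepts both green and red, any such light reflected from the cortex would be counted as jRGECO1a fluorescence. It would also vary with blood volume, and so could create covariance during locomotion.

That would be a serious concern with a yellow-green LED, whose broad spectrum extends into both emission bands and can demand extra blocking. This source, however, is a laser. Nearly all its power lies in a narrow line within the 560/14 passband, and the filter need only remove weak residual emission. Despeckling does not appreciably broaden that line. An additional excitation filter would therefore have very little left to reject, while the reflected laser line itself is handled by the emission filter already specified.

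Excitation of the green sensor is also unlikely to matter. GRAB-ACh3.0 absorbs very little at 561 nm, and although the filter transmits down to about 553 nm, the laser supplies essentially no light there. A narrower filter would deliver the same spectrum. The separate light guides remove any need for a combining dichroic, and alternating the pulses keeps blue excitation out of the red frames.

The crosstalk I would expect runs in the other direction, since 470-nm light excites some jRGECO1a and the camera will accept its emission. No filter in the 561-nm path could change that, and the applicants address it with a coefficient measured in mice expressing only the red sensor. Likewise, any photoswitching of jRGECO1a by blue light would not be cured by filtering the laser. Hemoglobin absorption arises in the tissue, and the reflectance frames and ligand-insensitive controls are appropriate ways to address it.

I am fairly confident that the proposed filtering is sufficient. I would make no changes and recommend ordering the path with the 560/14 filter as specified.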